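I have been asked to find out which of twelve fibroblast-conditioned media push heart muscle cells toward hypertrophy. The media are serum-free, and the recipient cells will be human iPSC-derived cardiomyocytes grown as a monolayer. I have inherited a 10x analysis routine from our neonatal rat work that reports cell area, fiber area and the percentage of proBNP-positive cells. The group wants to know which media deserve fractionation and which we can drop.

These human cells can raise NPPA or NPPB mRNA two- to fivefold with no detectable change in proBNP staining or low-power morphology. Fiber area follows gene expression in rat myocytes, but here even endothelin-1 can lower it by about a fifth while staining brightens by about a third and cell area stays put. If I drop media on appearance, no follow-up of the survivors will recover my mistakes. All twelve therefore need qPCR.

I will treat cultures at least 30 days old for 24 hours, serum-free, at nontoxic dilutions. Matched unconditioned medium will be my vehicle. I also need 100 nM endothelin-1 as a strong stimulus and 10 nM bryostatin-1 as a modest one. Before committing to 96-well plates, I will check their RNA yield.

I will assay both genes, because a weak stimulus might move just one. For each, ΔCq is its Cq minus the mean Cq of ACTB and 18S, and fold change is 2^−(ΔCq treated − ΔCq vehicle). After averaging technical replicates, I will count each of four or five differentiations as one observation.

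Vehicle variation will set my hit threshold, with 1.5-fold as an untested placeholder. A medium gets dropped only if both stimuli worked and the upper confidence limits for both genes sit under that line. Anything uncertain gets another run.

For supporting pictures, I will score perinuclear proBNP at 24 hours, adding brefeldin A for the final three, and cytoskeletal intensity and area at 48 hours. Plates can pass without enlargement. Images can rule media out only if they reliably pick up bryostatin-1.

The evidence for this behavior is narrow and does not cover conditioned media, so I will pilot the controls in our line first. I will describe hits as inducing hypertrophy-associated signaling, since transcripts cannot prove growth.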